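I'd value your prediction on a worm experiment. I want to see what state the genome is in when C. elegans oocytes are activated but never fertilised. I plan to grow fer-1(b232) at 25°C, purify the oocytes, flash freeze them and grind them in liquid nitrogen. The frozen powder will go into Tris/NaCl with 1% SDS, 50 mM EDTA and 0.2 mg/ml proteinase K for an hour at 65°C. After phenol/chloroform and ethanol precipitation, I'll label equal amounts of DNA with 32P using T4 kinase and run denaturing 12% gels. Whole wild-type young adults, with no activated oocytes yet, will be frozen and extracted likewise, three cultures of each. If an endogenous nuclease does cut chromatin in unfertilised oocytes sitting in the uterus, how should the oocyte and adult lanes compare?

I'll start with what the kinase counts, which is ends. Roughly, 100 ng of DNA in 30 kb strands offers 10 fmol of ends, all on molecules too long to resolve. If just 1% is cut into 50-nucleotide pieces, that adds about 60 fmol within the gel's range. A few picomoles of ATP would cover this, so modest cleavage should stand out. Ends already bearing a 5′ phosphate label much less efficiently, by exchange, so I would dephosphorylate an aliquot of each sample. That should mainly affect the strength of the signal.

Could the cuts arise during purification, which the adults never undergo? The oocytes will have sat in the uterus for hours at 25°C, against probably tens of minutes of handling as largely intact cells. Handling would have to accelerate cutting severalfold to dominate, which seems unlikely with a prompt, cool preparation. Shearing gives kilobase pieces, and SDS, 50 mM EDTA and proteinase K should stop nucleases quickly as the powder thaws. Directly freezing some older, oocyte-laden fer-1 adults would confirm that the cuts precede isolation.

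I also wonder about background from germline apoptosis in the adults. At that age there would be at most a few corpses among a couple of thousand nuclei, and they are cleared quickly, so they should contribute little beside a preparation of affected oocytes.

I therefore expect the oocyte lanes to show much more short labelled DNA, with adult label staying mostly near the top and little below it. If the nuclease nicks DNA where it faces outward on nucleosomes, the oocyte fragments should form a ladder at roughly 10-nucleotide intervals, clearest from about 20 to 100 nucleotides. Cutting confined to linkers would instead give strands of roughly 150 nucleotides and longer, compressed high on a 12% gel.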